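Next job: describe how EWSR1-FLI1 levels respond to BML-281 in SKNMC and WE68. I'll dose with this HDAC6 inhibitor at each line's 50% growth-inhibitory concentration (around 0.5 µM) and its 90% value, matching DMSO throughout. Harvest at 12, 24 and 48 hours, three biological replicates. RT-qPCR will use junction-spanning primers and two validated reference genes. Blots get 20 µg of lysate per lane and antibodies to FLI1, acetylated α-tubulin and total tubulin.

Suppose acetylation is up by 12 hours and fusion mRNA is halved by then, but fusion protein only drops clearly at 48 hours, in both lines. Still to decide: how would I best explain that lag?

At 0.5 µM and above, BML-281 may also inhibit other HDACs, and tubulin acetylation shows only that HDAC6 is among the targets engaged. That would matter for a claim that HDAC6 controls the fusion. My aim is to describe the response to the compound, though, and whichever target lowers the mRNA, the protein must still turn over afterwards. It does not change how I read the lag.

The simplest explanation is persistence of existing fusion protein. Acetylation changes quickly because it modifies tubulin already present. Halving the mRNA only halves synthesis, so protein drifts towards half its starting level at a rate set by degradation and dilution through growth, and the drug slows that dilution. As a rough illustration, with an effective half-life of 24 hours and synthesis halved from 12 hours, about 85% would remain at 24 hours and about 68% at 48. A blot would easily miss the first change and show the second.

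I'll describe this as an early fall in fusion transcript followed by a delayed fall in protein, consistent with slow turnover in both lines.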